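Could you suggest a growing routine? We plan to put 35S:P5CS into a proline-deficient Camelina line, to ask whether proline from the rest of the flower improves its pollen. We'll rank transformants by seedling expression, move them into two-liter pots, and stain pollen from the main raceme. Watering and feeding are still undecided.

Your ranking describes seedlings, while your question concerns flowers. An activity seen early in development needn't persist, and if it stops, an undelivered treatment looks like an ineffective one.

In proline-deficient Arabidopsis, 35S:P5CS can shut down around flowering, biasing the test against rescue. There, mild salt can bring floral proline back without visibly aggravating pollen defects. The evidence is limited and the mechanism unknown, so in Camelina both the decline and the cure are only suspicions.

Run a pilot before discarding any line. Grow wild type, deficient parent and transgenics, giving half of each 100 mM NaCl twice weekly from the onset of flowering. Measure floral expression and proline in at least three samples per group. If both stay high in unsalted transgenics, use plain water. If they fall, adopt salt provided that it lifts transgenic proline clearly above the salted parent's and near unstressed wild type, reducing the dose if wild-type pollen is damaged.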